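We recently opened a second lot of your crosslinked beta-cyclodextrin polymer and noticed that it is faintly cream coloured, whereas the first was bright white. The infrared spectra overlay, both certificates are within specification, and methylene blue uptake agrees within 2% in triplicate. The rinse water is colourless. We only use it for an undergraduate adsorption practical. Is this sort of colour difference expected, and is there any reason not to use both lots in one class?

Yes, a slight variation from white to cream is normal for crosslinked cyclodextrin polymers, and nothing you describe is a reason not to use both lots in one class.

The shade commonly reflects small differences in heating during manufacture or drying, which can produce traces of coloured material far too slight to show in an infrared spectrum. Particle size also plays a part, as finer powders scatter more light and look whiter. Neither need have any practical effect on adsorption.

You have also already made the checks that matter. The matching spectra and certificates support it being the same material, and the colourless rinse indicates that nothing is leaching out to interfere with readings in the visible range. Most usefully, methylene blue uptake tests the very property your practical relies on, and a 2% difference is smaller than the scatter you would expect from students' weighing and pipetting.

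For the class, give each group a single lot for its whole series and have them record the lot number. If the practical measures adsorption rates, this also keeps any difference in particle size from affecting points within one curve. It is worth telling the demonstrators about the colour so that nobody discards the cream powder as contaminated.

Keep both jars tightly closed and dry, since the polymer takes up moisture and that affects the weighed mass. You would only need to recheck a lot if it darkened noticeably in storage or began to colour the water. Otherwise, go ahead with your usual procedure.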